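A pulldown is meant to reveal a protein's partners by fishing it out with them attached. Yet the yeast export receptor Crm1 can emerge from a standard buffer without the ribosome precursors it carries. A different recipe recovers them, and the decisive difference remains unknown.

In cyanobacterial membranes, a comparable disappearance has a known cause. EDTA, added to relieve the proton backpressure on photosynthesis, also releases the antennae that gather light. Rates in dim light understate the membranes' capacity until antennae are added back. The two cases need not share a mechanism, but in both, the preparation determines which associations are seen.

**Worked case**

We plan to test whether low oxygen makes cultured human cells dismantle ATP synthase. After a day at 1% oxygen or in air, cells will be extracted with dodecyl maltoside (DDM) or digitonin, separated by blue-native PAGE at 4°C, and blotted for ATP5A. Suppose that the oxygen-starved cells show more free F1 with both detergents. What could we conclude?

The inference runs from what is joined after handling to what was joined in life. Wherever handling can undo weak attachments, that inference undercounts them. F1 corresponds to the lost cargo or antenna, and the Coomassie G-250 in blue-native PAGE corresponds to the buffer or EDTA. Extra F1 could mean dismantling in the cells, or merely intact enzyme that breaks more readily in the assay. Adding the part back is no solution here, because its attachment is the quantity being measured.

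Dismantling would therefore remain unproven. Coomassie itself can separate F1 from Fo, and agreement between detergents cannot exclude this when both runs contain the dye. Base the experiment on high-resolution clear-native PAGE, using dye-free cathode buffer with 0.05% sodium deoxycholate and 0.02% DDM, and no Coomassie in the samples. Look for little free F1 in the air controls, and claim reduced assembly only if the excess persists on these gels.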